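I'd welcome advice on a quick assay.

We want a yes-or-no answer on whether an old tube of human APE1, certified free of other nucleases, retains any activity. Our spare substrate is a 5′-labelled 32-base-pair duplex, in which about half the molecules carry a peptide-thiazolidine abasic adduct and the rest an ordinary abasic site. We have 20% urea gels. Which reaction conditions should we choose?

A contaminating nuclease could fake activity, but your certification covers that. You do have two substrates sharing a tube, and common conditions can hide whichever prefers others. Fixed nuclei, similarly, underperform in DNA tagging at the temperature that suits unfixed nuclei.

Your adduct will indeed lag. Even micromolar APE1 barely cuts it in standard buffer, and showing its incision takes pH 6.8, 0.1 mM MgCl2, about 20 nM enzyme, time and a 3′ label. But that misleads only when the verdict depends on the adduct. Your ordinary sites will reveal live enzyme regardless.

Go ahead with 20 mM HEPES at pH 7.5, 10 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Incubate with a nominal 10 nM APE1 for ten minutes at 30°C. Product above the usual enzyme-free background means yes.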